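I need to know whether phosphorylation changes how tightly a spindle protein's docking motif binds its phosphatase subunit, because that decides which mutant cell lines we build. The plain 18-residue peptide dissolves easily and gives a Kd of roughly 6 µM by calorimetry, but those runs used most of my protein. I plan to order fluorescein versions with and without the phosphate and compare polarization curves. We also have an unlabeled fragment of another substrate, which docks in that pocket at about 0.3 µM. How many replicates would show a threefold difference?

Change the order before counting replicates. Put the fluorescein on the other substrate's fragment, with its present boundaries, and keep both spindle peptides unlabeled. Your motif would need tens of micromolar protein to approach saturation. The dye could also make it insoluble, and if the phosphate changes that solubility, you could mistake the difference for regulation.

Spin the new tracer to check that it stays dissolved, then measure its Kd by titrating protein. Use total protein P = Kd × f/(1 − f) + f × L, where f is the bound fraction and L is total tracer. If Kd remains 0.3 µM, half binding of 0.04 µM tracer takes 0.32 µM protein.

Titrate the unphosphorylated peptide to about 120 µM and require a sigmoidal fall toward free-tracer polarization. That is your positive control. Run the phosphopeptide alongside it, going higher if necessary. Fit the full competitive equilibrium and compare inhibition constants. Start with three independent dilution series, and add more if the interval on the ratio cannot distinguish threefold from no change.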